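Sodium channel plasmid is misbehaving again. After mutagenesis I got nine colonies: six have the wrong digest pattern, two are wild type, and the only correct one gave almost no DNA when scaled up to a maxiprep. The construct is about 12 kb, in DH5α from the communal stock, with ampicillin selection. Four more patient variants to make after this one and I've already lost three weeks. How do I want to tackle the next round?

Switch to Stbl2 or NEB Stable cells at 30 °C. Sodium channel cDNAs are often toxic to bacteria, so rearranged plasmids take over.

1. Retransform your correct miniprep, recover and plate at 30 °C, and pick small colonies after 24 to 48 hours.
2. Use 100 µg/mL carbenicillin, which holds selection better than ampicillin.
3. Screen about 12 colonies by digest. Seed maxipreps from fresh cultures and harvest before saturation.
4. Sequence the whole plasmid from every final prep, since digests miss point mutations.
5. For the other variants, use 5 to 10 ng of verified template and two hours of DpnI to reduce wild-type carryover.

If rearrangements persist, try CopyCutter EPI400 to lower the copy number, or mutate a small subcloned fragment and ligate it back.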